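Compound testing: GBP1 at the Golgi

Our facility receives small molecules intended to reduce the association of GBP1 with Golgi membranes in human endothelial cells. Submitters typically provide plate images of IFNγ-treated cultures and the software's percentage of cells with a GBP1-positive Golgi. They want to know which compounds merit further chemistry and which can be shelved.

Complete these steps before shelving anything.

1. Build an IFNγ response curve in vehicle-treated wells, from none to the submitter's concentration. Plentiful GBP1 might keep the Golgi loaded even when a compound partly works.
2. Retest on the ascending portion, especially its lowest reproducible point, alongside the original concentration. Weak inhibitors have their best chance of showing near threshold.
3. Draw regions from a Golgi marker and export background-corrected GBP1 intensity, keeping exposure fixed and below saturation. The software's positive call treats a half-emptied Golgi like a full one if both clear its cutoff.
4. Check total GBP1, because blocking induction would also dim the Golgi.
5. Report 1 − (compound mean / vehicle mean) for every IFNγ concentration, with confidence intervals from separate runs. Pooling concentrations would dilute an effect confined to the bottom of the curve.
6. Include a known partial inhibitor if available. The rationale comes from limited work on a kinase in mouse cells, so sensitivity needs confirming here.

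Label a compound inactive only when brightness is unaffected all along the ascending curve.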